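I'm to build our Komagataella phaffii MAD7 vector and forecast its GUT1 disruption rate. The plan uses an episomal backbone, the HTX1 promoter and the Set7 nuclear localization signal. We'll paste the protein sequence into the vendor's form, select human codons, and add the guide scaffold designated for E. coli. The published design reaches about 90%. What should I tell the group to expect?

We would be copying a description of a construct, and many different molecules fit it. When performance depends on the exact combination of parts, a nominally equivalent replacement doesn't inherit the original's result.

Our replacement is the gene, since the vendor will choose its own codons. Promising 90% would probably overstate our rate and leave later screens too small.

Set7 is the right start, because SV40, good as it is for Cas9, usually leaves MAD7 nearly ineffective here. But human-codon versions with Set7 run from about 20% to 90%, for unknown reasons, and I can't place a new one in advance. I'll submit the DNA sequence validated with Set7 and forbid reoptimization. I'll quote a rate only after scoring 40–70 random colonies on glycerol and sequencing several.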